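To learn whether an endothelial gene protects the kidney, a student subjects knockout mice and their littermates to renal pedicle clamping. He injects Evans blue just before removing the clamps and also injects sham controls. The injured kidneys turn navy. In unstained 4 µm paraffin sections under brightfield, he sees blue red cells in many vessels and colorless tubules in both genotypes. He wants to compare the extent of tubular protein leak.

A hasty report of no tubular leak in either genotype would mistake unseen dye for absent protein.

**1. Why do the colorless tubules settle nothing?**

Leaked dye can color a whole kidney yet be invisible in thin paraffin sections. Tubules full of albumin may therefore look just like tubules with none. The evidence is qualitative and comes from rats, so he should check adjacent immunostained and unstained mouse sections.

**2. How should he compare the genotypes?**

He should immunostain for albumin, quenching endogenous peroxidase and including antibody-free controls on injured tissue. Shams should stain lightly, in vessels and small droplets only. He then compares, zone by zone, the percentage of tubules with luminal or diffuse cytoplasmic albumin, leaving out vessel contents and reabsorption droplets.

**3. What can the blue still tell him?**

Blue parenchyma in the bisected organ shows gross leak. Blue red cells identify blood that arrived during reperfusion, while unstained capillaries suggest that flow never returned. Pedicle clamping may produce a different congestion pattern from clamping the artery alone.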